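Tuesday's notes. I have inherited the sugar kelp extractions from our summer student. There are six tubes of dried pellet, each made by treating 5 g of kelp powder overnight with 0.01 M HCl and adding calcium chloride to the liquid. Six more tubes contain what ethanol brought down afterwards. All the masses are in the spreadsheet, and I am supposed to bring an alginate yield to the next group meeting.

What is actually in these tubes? Such weak acid frees little alginate, so the pellets could contain more fucose than mannuronic acid. Their weights might exaggerate yield severalfold, perhaps tenfold, though that estimate is shaky and I need my own measurements.

I'll hydrolyse both sets, since alginate can slip past calcium, with a known alginate for recovery. Anion-exchange chromatography will give me fucose, mannuronic acid and guluronic acid. I'll sum the two corrected acid fractions, multiply by 0.907 and the precipitate's mass, and divide by dry kelp mass. Until the sugars tell me what to call them, my slide will say "CaCl₂-precipitated solids, alginate content undetermined".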